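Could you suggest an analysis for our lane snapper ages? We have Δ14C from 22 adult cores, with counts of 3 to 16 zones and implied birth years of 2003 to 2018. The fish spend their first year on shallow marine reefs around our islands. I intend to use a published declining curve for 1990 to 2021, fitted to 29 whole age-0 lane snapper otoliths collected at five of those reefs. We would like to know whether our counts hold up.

The standard analysis compares cores with a published curve, and it goes wrong when that curve sits above or below what local fish record. A single coral that reads high, for instance, can make undercounted ages look right. Your curve comes from known-age fish of your own species, collected on your nursery reefs across the relevant years. It already measures what your cores should contain, so use it as planned.

Date each core as capture year minus zone count, plus spawning time as a fraction of the year, plus half the period the core covers in years. Plot the values with the curve's 95% prediction intervals.

Then square and sum the residuals. Do the same after increasing and decreasing every age by one, two and three years. If the original counts give the smallest total, report them as supported over the range you sampled. A better fit with added years points to undercounting, and one with years removed points to overcounting. Mention any near tie, because this test may not distinguish a single year.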